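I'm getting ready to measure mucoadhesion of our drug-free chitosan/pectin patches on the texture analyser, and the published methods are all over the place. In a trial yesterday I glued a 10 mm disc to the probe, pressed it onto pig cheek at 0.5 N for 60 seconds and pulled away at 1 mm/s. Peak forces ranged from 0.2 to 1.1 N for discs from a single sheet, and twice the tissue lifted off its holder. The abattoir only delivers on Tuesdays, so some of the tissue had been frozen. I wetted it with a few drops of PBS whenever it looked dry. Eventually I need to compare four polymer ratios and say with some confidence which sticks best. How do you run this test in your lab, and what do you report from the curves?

Your settings are reasonable, and the scatter most likely comes from moving tissue, uneven wetting and mixing fresh with frozen cheek. I would fix those first and run it this way.

1. Use one tissue history throughout. Fresh is best if you can finish on Tuesday. Otherwise, freeze everything once at −20 °C and thaw it identically. Trim to about 2 mm, keeping the epithelium intact.
2. Glue the blotted underside to a rigid base with cyanoacrylate, then clamp it under a plate with a hole of about 14 mm. Discard any run in which the tissue or disc lifts from its mount.
3. Equilibrate the tissue for 15 minutes in pH 6.8 simulated saliva at 37 °C. Before each run, blot it, spread on 50 µL and wait 30 seconds. Keep this medium constant, because both polymers respond to pH and salts.
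4. Store the discs at the same humidity and mount them flat with thin double-sided tape, always testing the same face. Use a new disc and tissue site each time.
5. Approach at 0.5 mm/s, keep your 0.5 N for 60 seconds, and withdraw at 1 mm/s until fully separated. Check that the instrument holds force, since the tissue relaxes.
6. Test all four ratios on every pig in random order, starting with six pigs and two or three discs per ratio. Include a non-adhesive plastic blank and, ideally, a carbomer reference.

Report peak detachment force and work of adhesion, the area under the withdrawal force versus distance curve, each divided by disc area (0.785 cm²). Give means, standard deviations and the failure mode, because a patch that splits is showing you its own strength. Choose work as the primary outcome beforehand, average within each pig, and use ANOVA with pig as a block, followed by Tukey comparisons.

Try ten identical discs first. Variation of 20 to 30% is normal on tissue. If yours stays much higher, rank the ratios on compressed mucin discs and confirm the best two on cheek.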